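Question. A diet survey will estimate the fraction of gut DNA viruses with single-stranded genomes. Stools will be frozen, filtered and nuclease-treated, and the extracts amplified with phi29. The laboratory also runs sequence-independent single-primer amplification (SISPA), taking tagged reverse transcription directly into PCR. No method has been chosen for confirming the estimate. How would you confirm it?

Model answer. Both available workflows copy randomly primed templates before counting them. A confirmation that repeats a selective step can repeat its error. Thus alternative reconstructions of an ancestral protein can all misdate a mutation when built from the same sparse sequences.

Here phi29 favours small single-stranded circles, and SISPA probably also primes single strands preferentially. Together they could endorse an overestimate.

Direct SISPA needs no second-strand step to recover these viruses, and can give as large a Microviridae share as phi29. It therefore cannot validate that share. Reports vary between laboratories, so I would measure the bias locally. I would add known single- and double-stranded spike-ins, prepare libraries without preamplification, and check spike recovery. The kit must accept single-stranded DNA, since standard ones underrepresent it.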